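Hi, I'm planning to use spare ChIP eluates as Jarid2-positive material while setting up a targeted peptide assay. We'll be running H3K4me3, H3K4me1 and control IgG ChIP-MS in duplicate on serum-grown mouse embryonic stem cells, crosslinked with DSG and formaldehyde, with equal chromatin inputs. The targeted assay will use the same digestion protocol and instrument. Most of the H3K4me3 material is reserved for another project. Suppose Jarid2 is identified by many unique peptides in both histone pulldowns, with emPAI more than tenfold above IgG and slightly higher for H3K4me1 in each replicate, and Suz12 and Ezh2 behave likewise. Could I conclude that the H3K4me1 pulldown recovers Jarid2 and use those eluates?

What you need from these eluates is Jarid2 that yields detectable peptides under your assay conditions, so the first consideration is whether the identification could be wrong. Many unique peptides in both replicates would make that very unlikely. Although emPAI is a coarse measure, especially when the control has few identifications, a tenfold excess over IgG from equal inputs would be hard to attribute to bead background. Recovering Suz12 and Ezh2 alongside it would also fit Jarid2's association with PRC2.

It might seem odd to find a Polycomb protein with a mark associated with enhancers. In serum-grown embryonic stem cells, however, H3K4me1 occurs at poised enhancers and around bivalent promoters, where PRC2 is present, and DSG with formaldehyde captures proteins on neighboring nucleosomes. The antibody could also cross-react with other H3K4 methylation states. That would matter if you were claiming that Jarid2 recognizes or prefers H3K4me1, which a slight emPAI difference between two antibodies could not establish anyway. Jarid2 captured by any of these routes supplies the same peptides.

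The remaining concern is whether detection will transfer to the targeted assay. Crosslinking modifies lysines and causes missed cleavages, so some predicted peptides will be scarce. But your identifications will have come from this same crosslinked material, with the same digestion and instrument, and will already show which peptides survive. Targeted acquisition is also generally more sensitive than discovery acquisition.

If the results are as you describe, you can conclude that the H3K4me1 pulldown recovers Jarid2, with little risk that it will fail as positive material. Go ahead with those eluates and leave the H3K4me3 material for the other project.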